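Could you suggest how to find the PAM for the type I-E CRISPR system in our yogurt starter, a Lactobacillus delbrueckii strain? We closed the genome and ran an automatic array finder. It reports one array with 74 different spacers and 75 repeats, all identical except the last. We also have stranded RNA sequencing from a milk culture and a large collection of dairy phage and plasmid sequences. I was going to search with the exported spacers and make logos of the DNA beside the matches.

Your array has 74 identical copies of its repeat, which gives the finder ample evidence of where repeats stop and spacers start. Boundaries are a concern in arrays with only a few spacers, where degenerate first and last repeats can shorten the consensus. The omitted bases then appear on every spacer and must be returned to the repeat before searching. One odd copy among 75 will not have that effect, so use the exported spacers as you planned.

1. Orient the array with your stranded RNA reads, since a finder's predicted direction can be reversed. Write each spacer in the same sense as the CRISPR RNA.

2. Search the phage and plasmid collection on both strands, using settings suited to short queries. Discard matches inside CRISPR arrays, because their flanks are repeats.

3. Extend each local alignment to the full spacer length, and only then count mismatches. A partial alignment can make a poor match look perfect. Allowing up to three mismatches is a reasonable starting point.

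4. For each accepted target, or protospacer, extract ten bases on each side from the strand whose sequence matches the spacer. Remember to reverse complement hits on the minus strand.

5. Collapse redundant hits, so that a heavily sequenced group of nearly identical phages does not dominate the result.

6. Plot separate logos for the 5′ and 3′ flanks. For a type I system, expect a short motif directly against the protospacer's 5′ end. If it appears on the other side, revisit the orientation, including the strand convention of your RNA library.

7. Count the different spacers that support the motif. You want several independent ones, since many hits from one spacer may simply share ancestry.

Report the motif as a provisional PAM until an interference assay shows that a target carrying it is restricted while the same target with an altered flank escapes.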